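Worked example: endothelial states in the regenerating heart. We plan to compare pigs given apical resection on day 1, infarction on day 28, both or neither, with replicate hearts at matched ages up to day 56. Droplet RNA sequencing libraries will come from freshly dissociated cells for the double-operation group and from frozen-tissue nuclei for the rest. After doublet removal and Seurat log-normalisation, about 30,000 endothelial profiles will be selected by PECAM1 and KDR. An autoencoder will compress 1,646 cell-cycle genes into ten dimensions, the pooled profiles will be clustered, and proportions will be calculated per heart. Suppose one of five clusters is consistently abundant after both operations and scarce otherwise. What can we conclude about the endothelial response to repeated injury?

I notice that only the double-operation hearts are dissociated, so I need to ask what that handling does. Warm enzymatic digestion induces stress and immediate-early genes, and selects for cells that detach and survive. Freezing and detergent lysis largely avoid that response, but discard cytoplasmic RNA, enrich long, unspliced transcripts and lose mitotic cells lacking a nuclear envelope. These differences commonly separate cells from nuclei of the same type, and can exceed an injury response.

Could the analysis remove them? Log-normalisation adjusts total counts, leaving gene-specific biases intact. A list of 1,646 cell-cycle genes includes many stress-responsive and housekeeping transcripts, so the autoencoder will readily encode preparation. Replicate hearts will reproduce the artefact, and integration cannot cleanly separate two factors that coincide completely.

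I therefore can't conclude anything specific about repeated injury from this cluster. My likeliest reading is that it collects whole cells apart from nuclei, which also distorts the other four proportions. A real response could be hidden within it. To find out, I'd prepare nuclei from frozen double-operation hearts alongside the other groups, ideally also processing some hearts both ways. Only enrichment that persists with matched preparation would support an injury-related state.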